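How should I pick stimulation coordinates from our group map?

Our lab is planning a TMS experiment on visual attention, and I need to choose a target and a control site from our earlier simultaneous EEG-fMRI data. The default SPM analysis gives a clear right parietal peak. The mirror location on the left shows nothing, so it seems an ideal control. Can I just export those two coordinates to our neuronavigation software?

Best answer: Make sure your control site was actually inside the analysis, or you could end up stimulating an active region as your control. EEG cables are the likely cause of local dark patches that can fail SPM's masking rule, which demands over 80% of global mean intensity. Failure in just one subject leaves a blank that resembles inactivity.

Measure coverage around both coordinates in the group mask and each subject's mask, and inspect the mean functionals along the cable path. If all is intact, skip the repair.

For omitted tissue that still carries signal, take each subject's normalised, smoothed mean M, average these into G, and scale their smoothed volumes by G / M, protecting against near-zero M. Rerun the subject and group models and reopen the masks. A patch everyone shares may still need a lower masking threshold and an explicit brain mask.

This fix has limited evidence behind it, so test whether estimates vary with 1 − M / G. Also compare temporal signal-to-noise ratio at both sites, which scaling won't improve. Then compare their activation directly and choose. A site you cannot assess shouldn't be called inactive.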